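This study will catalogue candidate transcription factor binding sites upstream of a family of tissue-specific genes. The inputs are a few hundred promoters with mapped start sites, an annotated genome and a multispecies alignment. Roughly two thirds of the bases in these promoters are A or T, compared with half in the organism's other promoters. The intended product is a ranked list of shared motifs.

A quick search against a composition-matched background could wrongly suggest that no AT-rich motif exists, because real sites would look ordinary. We will therefore run identical searches against local and genome-wide promoter backgrounds and merge their candidates. Only then will we control for composition, testing for excess over dinucleotide-preserving shuffles, concentration near start sites relative to an adjacent upstream window, and conservation above other promoter bases. Motifs passing all three after multiple-testing correction will rank highest. Anything found solely with the genome-wide model remains a possible artifact until tested.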